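Can something be in the right place and still fail at its task? Developing fruit fly sperm are separated by actin cones that move down each bundle. In some mutants the cones travel normally but leave sperm without individual membranes, a failure that electron microscopy reveals and cone staining misses.

Position also misleads in the nematode gut, where certain left and right cells turn to become upper and lower cells. The nuclei may adopt the new arrangement without the cells turning, so membranes must be imaged from the outset. In both cases, correct geometry can accompany unfinished work.

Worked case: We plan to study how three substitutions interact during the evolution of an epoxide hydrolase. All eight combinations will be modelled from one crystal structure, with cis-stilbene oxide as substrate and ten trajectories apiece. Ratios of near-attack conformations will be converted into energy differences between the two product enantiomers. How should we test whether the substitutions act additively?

The analysis would inherit an assumption that placement guarantees performance, and would overlook any failure after placement. Water aimed at a carbon corresponds to the travelling cone or the repositioned nucleus. Passing the transition state corresponds to wrapping the sperm or turning the cell.

Stilbene oxide has a phenyl group on each reacting carbon, and the clashes and orbital alignment that choose between them probably arise only during bond formation. Whereas the biological markers consistently flatter, these counts err both ways, by around 10 kJ/mol. They could create apparent interactions or conceal real ones.

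No statistical test rescues counts that, for so bulky and conjugated a substrate, give even the preferred enantiomer only at chance. Replace them for all eight enzymes with gaps between competing transition states, calculated by density functional theory in matching clusters of 300–350 atoms. Calibrate against measured variants of both preferences. Limited experience suggests errors of 3–5 kJ/mol per gap, sometimes more, so propagate your calibration error and leave smaller departures from additivity unresolved.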